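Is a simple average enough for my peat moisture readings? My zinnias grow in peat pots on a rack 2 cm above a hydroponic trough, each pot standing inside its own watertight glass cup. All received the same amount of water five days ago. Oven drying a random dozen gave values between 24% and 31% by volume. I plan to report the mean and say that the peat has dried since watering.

Readings like these reflect the starting water, minus evaporation and plant uptake, plus anything drawn from below. That last contribution matters when roots hang into the solution, where as few as three stuck together can wick across 1–2 cm and take a previously dry pot above 70%. Your watertight cups block that route, so ordinary drying is the right interpretation. Go ahead and report the mean, standard deviation and sample size, and mention the cups and the five days since watering.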